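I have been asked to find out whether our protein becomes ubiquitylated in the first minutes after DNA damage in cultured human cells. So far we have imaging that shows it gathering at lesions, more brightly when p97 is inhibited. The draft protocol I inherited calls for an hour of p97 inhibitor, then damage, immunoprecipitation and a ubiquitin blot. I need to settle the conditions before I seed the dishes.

What does a sudden burst of conjugation need? It needs available ubiquitin, and an hour without p97 probably leaves much of that stuck in older conjugates. I could suppress the very smear I want to preserve. MG132 carries the same risk. The brighter spots don't reassure me either, since a protein can pile up on chromatin while carrying less ubiquitin.

So my main samples will get no inhibitor. I'll run a short time course around 15 minutes, lyse under denaturing conditions and digest with nuclease to recover the chromatin-bound protein. Each treatment gets an undamaged partner. I'll divide ubiquitin signal by recovered target, then express that relative to undamaged vehicle.

Labs disagree about this suppression, so I should check it in our cells with a pretreated arm. I can also try adding the drug at the moment of damage, but that is untested, and I'll keep it only if it beats vehicle. Finally, I'll blot a second damage-induced substrate and free ubiquitin. If pretreatment lowers both, general depletion becomes a reasonable explanation.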